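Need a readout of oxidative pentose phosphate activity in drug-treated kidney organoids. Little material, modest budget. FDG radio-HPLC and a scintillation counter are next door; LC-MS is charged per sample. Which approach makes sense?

I would use the scintillation counter to measure CO2 release from [1-14C]glucose and [6-14C]glucose in parallel, provided you have carbon-14 approval. It is cheap and sensitive. The oxidative pathway releases carbon 1, while the TCA cycle releases both, so the difference estimates pathway activity.

Start with a few size-matched organoids per sealed vial in 200 to 500 µL of HEPES-buffered, bicarbonate-free medium containing 5 mM glucose, about 1 µCi of tracer and your drug. Suspend a filter wetted with NaOH above it and incubate for two to four hours at 37 °C. Inject acid through the septum, trap overnight and count once chemiluminescence has faded.

Run triplicates with cell-free blanks, normalising to organoid size or DNA from matched samples. Pilot the organoid number first, including phenazine methosulfate at around 10 µM as a positive control.

If the signal is too close to background or paired vials use too much material, pay for a few LC-MS samples labelled with [1,2-13C2]glucose. Singly versus doubly labelled lactate estimates pathway contribution relative to glycolysis, and sampling the medium preserves the organoids.

I would skip FDG radio-HPLC here, because FDG is a poor substrate for the pathway and its oxidised products would need extensive validation as a measure of flux.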